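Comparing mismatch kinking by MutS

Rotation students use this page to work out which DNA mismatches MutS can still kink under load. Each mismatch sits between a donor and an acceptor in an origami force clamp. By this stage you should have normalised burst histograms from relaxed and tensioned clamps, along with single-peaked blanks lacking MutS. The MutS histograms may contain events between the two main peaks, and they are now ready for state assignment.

1. Repeat the MutS measurements on identically labelled free duplexes, changing nothing else. In-between events can require protein plus carrier, so blanks miss them.
2. If those events survive without origami or shift systematically with load, leave their area adjustable, as they could reflect kinking.
3. If they occur only on origami, for every mismatch and even when relaxed, fit them with a constant-area Gaussian estimated where the main peaks separate best. This keeps them from distorting those peaks.
4. Divide the kinked area by kinked plus straight, since the controls indicate that the remainder is background.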